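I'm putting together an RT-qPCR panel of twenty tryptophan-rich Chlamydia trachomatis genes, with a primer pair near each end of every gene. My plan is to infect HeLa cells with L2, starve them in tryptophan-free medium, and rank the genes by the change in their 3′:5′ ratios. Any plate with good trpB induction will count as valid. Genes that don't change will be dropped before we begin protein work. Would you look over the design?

Change your rule for a valid plate so that it requires a fall in the ytgCR 3′:5′ ratio. That transcript is polarized by indolmycin and by interferon-gamma, but not by tryptophan-free medium alone, despite strong trpB induction. Your current rule would let you discard a gene known to respond.

Begin with a small run in your HeLa line. From hour 8 to hour 28 of infection, keep one group fed, put a second in tryptophan-free medium, and put a third in that medium with 120 µM indolmycin. Assay trpB and ytgCR from the same extracts, with a primer pair on each side of the three successive tryptophan codons in ytgCR. Divide each 3′:5′ ratio by its fed counterpart.

Add ytgD:ytgA to show that you can detect polarity, and ctl0174 as the unaffected control. Expect ompA to be polarized by the drug regimen, so don't use it as a baseline.

For independent confirmation, try interferon-gamma in HEp-2 cells, starting at 0.5 ng/mL. You'll know it is working when the ytgCR ratio drops against untreated, fed cultures while the ctl0174 and groEL_1 ratios stay level.

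Why would starved bacteria show one response and not the other? The reason hasn't been pinned down. Perhaps a mild shortage releases trpRBA repression, while polarity requires a severe loss of charged tryptophanyl-tRNA that residual host tryptophan prevents. It could instead be a matter of timing or host line, in which case earlier or longer withdrawal, or other cells, might work. Indolmycin helps in either case because it blocks charging directly.

Let the small run decide. With no ytgCR drop in either treatment, fix the assay before screening. With a drop in both, medium suffices for that response. With trpB induced by withdrawal but a drop only under indolmycin, screen all twenty genes with the drug before discarding any.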